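A pulldown tells us which RNAs a protein is associated with. Add the detergent Empigen, and you might expect only direct or crosslinked contacts to remain. But the exon junction complex clamps around RNA, so even an indirectly bound subunit retrieves it, while loose associations wash away.

Alkaline extraction of DNA from diagnostic cultures sounds equally ruinous, because it separates strands that sequencing preparation needs together. Nevertheless, certain cleaned-up alkaline extracts sequence well. How enough paired DNA remains or returns is unknown.

Destroying much of a sample, then, needn't destroy the part you read.

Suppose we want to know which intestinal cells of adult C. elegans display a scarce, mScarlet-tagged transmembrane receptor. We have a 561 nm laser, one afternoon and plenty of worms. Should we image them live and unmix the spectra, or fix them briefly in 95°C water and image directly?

Heat is our detergent or alkali, and the membrane-held receptor is our candidate survivor. Rejecting heat unseen leaves faint cells buried in granule light, where we may score them negative.

Pilot the hot water. Although the mechanism is unexplained, it nearly removes gut autofluorescence at 488 and 561 nm and generally preserves membrane-anchored reporters. Add about 1 ml to rinsed worms, without levamisole, for a few seconds to a minute, then cool. Verify pattern and brightness against live siblings at identical settings. Keep live imaging for lumen shape and for soluble, peripheral membrane, nuclear interior or mitochondrial reporters.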